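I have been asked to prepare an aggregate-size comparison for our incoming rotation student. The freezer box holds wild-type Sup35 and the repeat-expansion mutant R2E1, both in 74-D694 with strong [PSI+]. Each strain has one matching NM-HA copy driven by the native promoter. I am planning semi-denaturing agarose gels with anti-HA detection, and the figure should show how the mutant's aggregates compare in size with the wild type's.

Before I thaw anything, I should consider whether the fragment could change the answer. It does for ΔRPR, the deletion of residues 98–111. With strong [PSI+] in this background, that mutant's aggregates are slightly enlarged, and a single matching NM-HA copy wipes out the difference. If I had that allele, or an uncharacterized one, I would begin without a tracer and use full-length Sup35 for any tagging.

My allele is R2E1, though. Its aggregates are smaller than wild type without the fragment, and they remain smaller with it. That is known for strong [PSI+] in 74-D694, which is exactly what the box contains. The tracer preserves the difference I have been asked to show, so I have no reason to rebuild these strains.

The job therefore needs only the ordinary steps.

1. I will streak both strains, confirm their prion phenotypes, and start independent cultures of each.

2. I will grow them in the same medium and harvest them at the same density in log phase.

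3. I will prepare the lysates together and match the Sup35 loading.

4. I will incubate them in SDS sample buffer without boiling, which would take apart the polymers I want to see.

5. I will run wild type and mutant in neighboring lanes of one agarose gel, transfer the proteins, and probe for HA.

6. I will compare the positions of the smears on unsaturated exposures and check that the cultures agree. A smear that runs farther indicates smaller aggregates.

The legend will name the allele, prion variant, background and tracer, so that the student knows which combination the figure covers. I am going ahead with the NM-HA strains as they are.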